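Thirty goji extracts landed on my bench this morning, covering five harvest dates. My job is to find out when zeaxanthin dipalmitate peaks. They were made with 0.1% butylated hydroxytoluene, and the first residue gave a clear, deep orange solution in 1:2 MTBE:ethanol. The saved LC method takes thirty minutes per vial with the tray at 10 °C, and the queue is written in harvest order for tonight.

Run as written, this could make the late harvests look falsely poor. Six cold hours might cost half the diester signal, probably through crystallization, however clear the MTBE mixture looks now. I'll reset the tray to 20 °C and leave oxidation to the antioxidant. First, I'll inject my darkest extract hourly for fifteen hours from loading, fit area against time, and take 100 × slope / intercept as percent drift per hour. If it's flat, I'll dissolve the others just before loading and run them in shuffled order.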